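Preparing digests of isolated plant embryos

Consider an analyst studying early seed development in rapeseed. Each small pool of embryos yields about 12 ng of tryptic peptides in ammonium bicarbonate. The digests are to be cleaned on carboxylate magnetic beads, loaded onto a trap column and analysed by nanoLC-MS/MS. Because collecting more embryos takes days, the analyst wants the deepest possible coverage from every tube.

Most analysts would try beads alone, then add SDS to curb the losses. However, SDS tolerance drops with peptide input. Although 5% is workable at 250 ng, 1% sacrifices about three quarters of identifications near 10 ng.

Use polyethylene glycol, which can more than compensate for clean-up losses. Prepare a 2% aqueous mixture of PEG 200, 400, 600, 3000, 4000 and 8000 in equal parts, and dilute it into the digest to 0.01–0.1% before introducing beads. The optimum remains tentative, so compare both ends of that range on spare digest.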